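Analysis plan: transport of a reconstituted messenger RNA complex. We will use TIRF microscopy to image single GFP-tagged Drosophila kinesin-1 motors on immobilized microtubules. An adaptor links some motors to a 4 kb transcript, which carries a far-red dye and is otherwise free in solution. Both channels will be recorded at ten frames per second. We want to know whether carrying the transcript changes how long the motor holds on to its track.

Although drag will be far below a piconewton, we will not assume equal durations. A slowly diffusing cargo keeps a detached motor near the microtubule, where it can rebind between frames, merging consecutive runs. Kilobase DNA can lengthen kinesin-1 runs by roughly 35-50%. That estimate is tentative and may not transfer to folded RNA, so acquisition will accommodate a doubled mean.

Runs colocalized with RNA will be scored separately from RNA-free runs in the same movies, because pooling would dilute any difference. We will fit both groups with the same minimum duration and bootstrap the ratio of means, R = τ_cargo/τ_bare.

Assuming brief gaps and an unchanged intrinsic detachment rate, p = 1 − 1/R estimates the probability that cargo converts an escape into an unseen rebinding. A good exponential fit will not count against this explanation, since merged runs remain exponential.

We will confirm that velocities match and that motor-free complexes do not bind microtubules. Shorter RNA or higher salt should reduce R if rebinding is responsible. Longer runs alone will not be reported as tighter binding.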